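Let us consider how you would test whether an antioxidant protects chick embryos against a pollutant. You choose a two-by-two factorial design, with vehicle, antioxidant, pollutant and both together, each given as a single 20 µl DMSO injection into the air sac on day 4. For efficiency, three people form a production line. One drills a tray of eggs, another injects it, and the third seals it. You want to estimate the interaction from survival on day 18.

Now, look at what is sitting between your second person and your third. It is a tray of dosed eggs, all standing upright. We know from bench experience that early chick embryos die more often when they stand like that after air sac DMSO, and it takes only a few minutes. If the pollutant tray gets stuck in the queue while the combination tray goes straight through, you may announce a protective effect that you created by handling. The factorial design will not rescue you.

So break up the production line. Give each person melted wax and a horizontal rack, and a share of all four treatments. Each takes one egg, injects it, seals it and immediately lays it on its side. Nobody reaches for another until that is done. Holding it upright for the injection and the seal is fine.

People get good survival this way, although nobody has pinned down how large the advantage is. Incubate the eggs flat, with turning, before and after, and make the single egg your unit of work.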